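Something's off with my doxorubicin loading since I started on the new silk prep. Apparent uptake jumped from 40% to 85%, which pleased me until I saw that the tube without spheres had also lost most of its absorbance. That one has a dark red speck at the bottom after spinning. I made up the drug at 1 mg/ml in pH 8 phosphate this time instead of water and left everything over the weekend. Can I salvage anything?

The 85% isn't salvageable, because the speck is almost certainly precipitated doxorubicin, which also pellets with your spheres. It's poorly soluble in pH 8 phosphate and will have partly degraded over the weekend. Subtracting the control won't reliably correct that.

Discard that solution and those loaded spheres as cytotoxic waste. Your unused silk is probably fine.

Make fresh stock in water and repeat your original conditions for a few hours in the dark, with old spheres, new spheres and no spheres side by side. If you need buffer, try 10 mM HEPES, pH 7, with 0.1 to 0.2 mg/ml drug. Trust the uptake only if the spun control keeps about 95% of its absorbance at 480 nm.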